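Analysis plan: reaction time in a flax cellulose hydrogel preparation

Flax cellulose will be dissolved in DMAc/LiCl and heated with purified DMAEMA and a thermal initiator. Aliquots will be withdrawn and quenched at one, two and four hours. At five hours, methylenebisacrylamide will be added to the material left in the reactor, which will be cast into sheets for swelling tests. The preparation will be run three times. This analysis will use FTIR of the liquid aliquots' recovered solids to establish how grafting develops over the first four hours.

The aliquots will be precipitated directly and washed in the conventional way.

This choice follows from the sampling schedule. Once DMAEMA polymerizes in the presence of a divinyl compound, even a fluid mixture may hold crosslinked particles. Unless these are removed while the cellulose is dissolved, they remain in the product and can dominate its apparent grafting. Every aliquot here leaves the reactor before methylenebisacrylamide enters it. That source of particles is therefore absent, and no preliminary dilution, centrifugation or filtration is scheduled.

Each 10 mL aliquot will first be stirred into about 500 mL of deionized water at room temperature. The precipitate will be cut into small pieces and soaked for five days, with water changes on the second and fourth days. Removal of free PDMAEMA will receive the closest attention, because it also accumulates with reaction time and could imitate a grafting trend. The solids will then be vacuum-dried until successive weighings agree.

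Spectra will be collected from three portions of every solid, with unmodified flax cellulose as a reference. After a common baseline correction, we will compute the index R = I(1724 cm⁻¹)/I(897 cm⁻¹), which compares the polymer ester with the cellulose glycosidic linkage. Part of each four-hour sample will be washed again and remeasured. If its index drops by more than the measurement scatter, washing will be extended for all samples.

Readings will be averaged within each aliquot. We will plot R against time for each preparation and report the mean and standard deviation across the three preparations.

The results will be described as relative grafting, with the qualification that FTIR cannot tell bonded chains from entangled ones. No mass percentage will be quoted without calibration against known blends, and the conclusions will cover only the period before crosslinker addition.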